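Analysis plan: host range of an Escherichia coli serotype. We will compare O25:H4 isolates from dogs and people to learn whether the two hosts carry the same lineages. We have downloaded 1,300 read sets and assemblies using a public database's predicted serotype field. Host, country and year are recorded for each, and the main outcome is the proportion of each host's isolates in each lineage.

Eligibility will depend on our own run of the database's serotyping program, with version, settings and input recorded. Accepting downloaded predictions could admit a block of another serotype and distort host proportions. Stored Salmonella calls can fail to reproduce in this directional way. Whether E. coli behaves similarly is uncertain, and the rerun will check it.

We will also apply a second typer and calculate, between all sources, the number of matching calls over the number compared. Disagreements will be sorted by alternative serotype and affected antigen. Partial types will be counted apart and probable mixtures withheld.

The serotype of the closest cgMLST neighbour will not resolve disputes, because related genomes can encode different antigens. We will instead construct fliC trees for H conflicts and O-antigen cluster trees for O conflicts, including confirmed references for each alternative and uncontested isolates. Core allele profiles and gene content will each be clustered.

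Groups will be excluded when local typing, antigen tree and clustering together contradict O25:H4. Those challenged only by overall similarity will remain unresolved, and host proportions will be estimated with and without them. True members deposited under other serotypes will remain unsampled.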